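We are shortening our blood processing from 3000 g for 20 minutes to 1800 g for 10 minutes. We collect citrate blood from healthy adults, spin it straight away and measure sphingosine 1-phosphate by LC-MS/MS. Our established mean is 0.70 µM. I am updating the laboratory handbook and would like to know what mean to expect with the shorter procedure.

Count platelets in both preparations and, if both are well cleared, plan for a slightly lower mean. About 0.63 µM will do as a placeholder, although the multiplier of 0.9 behind it is only a guess.

Predicting an increase seems natural because platelets carry S1P. Yet your shorter spin may already remove most of them, and 20 minutes at 3000 g can add a little S1P, perhaps released by tightly packed red cells. Laboratories disagree on this pattern, and their platelet clearance differs for unknown reasons, so test it before editing the handbook.

1. Divide each donor's fresh blood between the two settings and count residual platelets.
2. If many remain, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing to your new procedure, and recount.
3. Assay the pairs together, treating citrate dilution as you did for the established mean.
4. Calculate exp(mean(ln(new/old))) with its confidence interval, and multiply 0.70 µM by it.

Enter that measured value, whichever way it moves.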